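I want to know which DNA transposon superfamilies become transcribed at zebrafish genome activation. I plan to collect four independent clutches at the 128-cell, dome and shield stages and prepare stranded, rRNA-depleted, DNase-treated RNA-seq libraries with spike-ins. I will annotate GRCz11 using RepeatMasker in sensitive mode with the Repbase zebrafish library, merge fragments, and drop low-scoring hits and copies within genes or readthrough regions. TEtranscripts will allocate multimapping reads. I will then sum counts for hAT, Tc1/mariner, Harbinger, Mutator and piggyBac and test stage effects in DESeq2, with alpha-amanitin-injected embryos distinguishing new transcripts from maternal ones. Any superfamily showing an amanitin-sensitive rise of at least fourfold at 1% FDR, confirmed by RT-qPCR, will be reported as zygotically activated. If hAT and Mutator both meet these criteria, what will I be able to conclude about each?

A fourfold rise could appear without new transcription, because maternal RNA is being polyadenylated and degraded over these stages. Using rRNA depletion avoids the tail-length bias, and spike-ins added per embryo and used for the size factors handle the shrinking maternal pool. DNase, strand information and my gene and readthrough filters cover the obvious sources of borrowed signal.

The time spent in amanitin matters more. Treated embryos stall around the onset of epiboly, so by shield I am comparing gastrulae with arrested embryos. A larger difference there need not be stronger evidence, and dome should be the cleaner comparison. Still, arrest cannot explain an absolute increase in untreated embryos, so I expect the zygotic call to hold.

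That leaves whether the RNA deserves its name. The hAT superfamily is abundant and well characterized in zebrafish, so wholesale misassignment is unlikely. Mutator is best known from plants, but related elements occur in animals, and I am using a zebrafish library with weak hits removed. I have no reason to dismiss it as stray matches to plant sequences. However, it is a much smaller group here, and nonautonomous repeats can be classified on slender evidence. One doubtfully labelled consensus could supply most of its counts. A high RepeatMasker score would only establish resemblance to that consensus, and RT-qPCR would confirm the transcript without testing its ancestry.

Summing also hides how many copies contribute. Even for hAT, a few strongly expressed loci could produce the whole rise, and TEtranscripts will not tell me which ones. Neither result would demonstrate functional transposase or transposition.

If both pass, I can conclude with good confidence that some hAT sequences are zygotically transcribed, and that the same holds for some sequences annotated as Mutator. What would justify dropping that qualification? Finding inverted repeats and target duplications of about nine bases would not be enough. Other superfamilies can look similar, and if the library entry was named from those features, I would only be repeating the original guess. I need evidence of ancestry from the transposase itself.

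I will retrieve the consensuses supplying the Mutator counts, translate them in all six frames, and align them against the catalytic DDE domains of well established Mutator transposases. The zebrafish entries must stay out of that reference set, or they could confirm themselves. A family will pass if its catalytic residues and neighbouring conserved blocks align, or if it is clearly a nonautonomous derivative of a family whose domain does.

Until then, I will report zygotic transcription for hAT and mark the Mutator assignment as unverified. If nothing passes, the transcripts are still real, but I will describe them as unclassified repeats and say that no Mutator transcription was confirmed.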